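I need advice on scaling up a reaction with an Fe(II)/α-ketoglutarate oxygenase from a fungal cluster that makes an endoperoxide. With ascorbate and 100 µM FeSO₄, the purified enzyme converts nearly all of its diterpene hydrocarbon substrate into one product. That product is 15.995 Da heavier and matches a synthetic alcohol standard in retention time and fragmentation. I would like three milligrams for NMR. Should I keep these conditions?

Yes, keep them, including the iron. Supplementation becomes a concern when the product may contain an O–O bond, because free Fe(II) can cleave that bond and produce an isomer of the same mass. In that case you would begin with only the enzyme's copurified metal. Your hydrocarbon gains a single oxygen atom and matches an authentic alcohol, so it has no peroxide to cleave, whatever the pathway makes later.

Increase the volume while holding the concentrations constant, and start with about twice the theoretical amount of substrate to allow for isolation losses. Prepare the FeSO₄ and ascorbate fresh, and keep α-ketoglutarate in excess. Use a shallow layer in a gently shaken flask, since oxygen supply can limit a larger reaction.

Follow conversion in small aliquots, extract with ethyl acetate when it levels off, and purify the alcohol by chromatography. Then record proton and carbon spectra in the same solvent as your standard to confirm the position of hydroxylation.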